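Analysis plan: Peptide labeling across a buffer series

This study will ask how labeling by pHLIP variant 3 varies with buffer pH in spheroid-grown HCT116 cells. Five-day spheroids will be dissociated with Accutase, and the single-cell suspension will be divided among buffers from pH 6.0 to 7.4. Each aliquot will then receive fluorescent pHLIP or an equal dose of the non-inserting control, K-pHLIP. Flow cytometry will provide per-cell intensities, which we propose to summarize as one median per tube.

The proposed medians are appropriate. When large HCT116 spheroids are labeled whole, a cell's signal depends on where it sat, and nonspecifically labeled rim cells can be mistaken for acidic ones. Here, dissociation comes before labeling. Every cell meets the peptide in the same stirred suspension as its neighbors, so its former depth has no bearing on access.

We will apply the usual gates for live single cells and hold detector settings constant across the series. For each tube, we will take the median fluorescence and subtract the median of unstained cells in the same channel. Each peptide's corrected values will be plotted against buffer pH, with independent spheroid preparations serving as replicates.

Because the two peptides may carry dyes of different brightness, each curve will also be expressed relative to its own value at pH 7.4. We will compare the curves directly, using all live single cells. A rise in pHLIP signal with falling pH that exceeds the change in K-pHLIP will be reported as acid-dependent labeling.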